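A fluorescent reporter virus is meant to show which cultured cells are infected. When it fuses and kills them, however, the dying cells go dark, even though some stay attached. Scoring by fluorescence misses the most advanced infections.

The surface protein CD201 is meant to identify mouse blood stem cells. Hours after an inflammatory challenge, they display much less of it, and a count requiring it falls while their numbers hold. In each case, the condition being studied removes the label used for counting.

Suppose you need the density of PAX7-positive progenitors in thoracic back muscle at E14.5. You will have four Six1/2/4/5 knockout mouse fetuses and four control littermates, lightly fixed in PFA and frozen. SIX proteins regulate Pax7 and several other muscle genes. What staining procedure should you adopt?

The deletion corresponds to the infection or inflammation, and PAX7 to the fading label. Mutant cells probably carry less, so a scarce population may be declared absent. Citrate and Triton do miss these cells while staining littermates well. Acetone reveals them, an empirical benefit of unknown size and mechanism.

1. Rehydrate adjacent 10–12 µm sections of mutant back muscle in PBS.
2. Assign them to citrate, acetone or both, each with a no-primary control.
3. For citrate, heat at pH 6 and 95°C for 15 minutes, then cool for 20.
4. For acetone, immerse at −20°C for 10 minutes, then air-dry for 10.
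5. Block in 5% horse serum with 0.5% Triton, and stain for PAX7 and myosin.
6. Process both genotypes with the treatment that best shows specific mutant nuclei, and count per muscle area.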